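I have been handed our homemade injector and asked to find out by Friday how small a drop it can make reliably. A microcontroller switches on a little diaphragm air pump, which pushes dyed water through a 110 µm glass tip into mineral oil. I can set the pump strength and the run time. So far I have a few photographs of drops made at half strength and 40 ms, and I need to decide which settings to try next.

The motor starts from rest on every shot, so it must build enough pressure to overcome the meniscus before anything emerges. Turning it down would require longer pulses for steady ejection, roughly doubling my smallest drop. I will therefore use maximum pressure and 10 ms, with no restrictor, then trim 1–2 ms at a time and keep the shortest pulse that fires consistently. Roughly 25 nL seems a sensible hope. The mechanism is unconfirmed and rigs differ, so I will size replicate drops myself, using V = πd³/6.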